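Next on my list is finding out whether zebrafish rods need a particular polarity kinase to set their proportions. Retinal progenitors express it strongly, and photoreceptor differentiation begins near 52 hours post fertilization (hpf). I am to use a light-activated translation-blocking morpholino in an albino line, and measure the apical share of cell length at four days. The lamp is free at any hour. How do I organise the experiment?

Eye pigment shading the retina would ordinarily be the first concern, but albinos have no melanin to get in the way. The harder matter is that the cells I will measure descend from cells rich in the target. Daughters inherit protein, and no block on translation can take that inheritance away. It has to be diluted or degraded.

Rods born soon after illumination would thus probably start life with their progenitors' kinase. A last-minute exposure would push their proportions toward control values, and I might decide that only progenitors use the enzyme.

So I will count back about 22 hours from differentiation and book the lamp for 30 hpf. With this class of protein, a few hours' notice, or even ten, produces little or no photoreceptor defect, while nearly a day works and mostly spares the layers. The exact cutoff is poorly known, so the first clutch will also supply 24, 36 and 42 hpf groups and an unexposed one. I will check kinase staining at 52 hpf, record rod numbers beside the proportions, and move later than 30 hpf only if the defect stays robust.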